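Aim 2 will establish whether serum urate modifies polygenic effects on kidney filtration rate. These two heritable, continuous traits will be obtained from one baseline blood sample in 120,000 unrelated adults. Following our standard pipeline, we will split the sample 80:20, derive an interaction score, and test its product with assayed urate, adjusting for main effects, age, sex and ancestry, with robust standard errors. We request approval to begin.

The design treats as an external condition something that is partly an output of the system under study. Where a supposed input depends on the response, terms formed from it inherit some of the response and fit it for that reason alone.

The kidneys clear urate. Should the dependence of urate on filtration vary with genotype, the discovery scan will select the variants responsible, and the product will amount partly to filtration multiplied by a squared genetic value. The coefficient will be too high, and the applicants could present urate as a modifier of kidney genetics when filtration is modifying urate genetics. This is bias, which robust standard errors do not correct.

I recommend approval after revision. Add an additive discovery scan for urate, show that the resulting score predicts urate in the target set, and substitute it for assayed urate in the product only. Assayed urate must remain among the main effects, with the additive and interaction scores. Repeat both scans and the test with urate as outcome and filtration as exposure, correcting for both directions. Since substitution sacrifices power, include simulations on the cohort's genotypes showing whether each direction could be detected.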